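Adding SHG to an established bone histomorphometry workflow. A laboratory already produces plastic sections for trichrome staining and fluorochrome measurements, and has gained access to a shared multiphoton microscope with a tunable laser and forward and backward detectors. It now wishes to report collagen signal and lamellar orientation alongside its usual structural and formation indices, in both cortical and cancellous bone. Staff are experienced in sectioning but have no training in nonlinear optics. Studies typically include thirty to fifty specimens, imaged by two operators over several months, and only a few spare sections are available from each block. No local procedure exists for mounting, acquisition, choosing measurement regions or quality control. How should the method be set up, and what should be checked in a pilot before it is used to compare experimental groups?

Use one unstained section per specimen, with lamellar orientation as the primary outcome and intensity as secondary. Intensity depends on fibril direction, section preparation and instrument drift, so it should not be reported as collagen content.

Cut at a fixed thickness, typically 5 to 10 µm, in a consistent anatomical plane. Leave the plastic in and mount under a No. 1.5 coverslip in one nonfluorescent medium. The fluorochrome section can serve both purposes if its labels are measured first.

Have facility staff establish a saved configuration. Reasonable starting settings are 880 nm excitation, a narrow 440 nm filter, a 20x to 25x objective of NA 0.8 or higher, 0.3 to 0.5 µm pixels and 10 to 30 mW at the sample. Ask them to verify circular polarization at the objective, since linear polarization favors some fibril directions. Record both detectors at fixed gain without saturation. Forward detection usually suits thin sections but needs consistent condenser alignment, while backward is better for thick sections or polished block faces. Each session, measure power, a dark image and a reference bone section.

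Sample systematically from a random start within the existing histomorphometry regions, beginning with six to ten fields per compartment. Mask bone using autofluorescence or transmitted light, because SHG thresholding discards dark lamellae. OrientationJ in Fiji provides coherency and angle, which should be expressed relative to the local bone surface. The animal is the statistical unit.

Measure osteoid separately and check it when setting the gain. Its deep layer has ordered collagen and can outshine mature bone despite having few fibrils, possibly because mineral attenuates SHG. Groups with more forming surface could therefore read brighter. In the pilot, check your masks against a backscattered electron map of the same section, taken after SHG with the coverslip removed. Align on osteocyte lacunae, since the SHG edge can lie beyond the mineralization front.

For the pilot, have both operators image and analyze six to eight representative specimens on three days, including second sections from several blocks. Confirm that signal scales with power squared and disappears from the channel on tuning to 940 nm. Check for label bleed-through, damage on rescanning and changes after rotating the slide. Proceed when technical variation is well below variation between animals, with 10% repeatability a reasonable intensity target. Then freeze the protocol, blind the operators and balance groups across operators and sessions.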